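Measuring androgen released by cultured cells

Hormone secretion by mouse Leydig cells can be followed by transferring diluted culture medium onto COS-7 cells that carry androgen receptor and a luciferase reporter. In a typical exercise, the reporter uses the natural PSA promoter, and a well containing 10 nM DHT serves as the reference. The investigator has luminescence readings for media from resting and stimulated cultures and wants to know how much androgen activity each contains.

Converting light into hormone activity requires a curve measured with the same promoter and cells. Neither simple proportion nor receptor affinity is a safe substitute. The PSA promoter may give roughly twentyfold induction at 10 nM DHT and hardly any at 1 nM. Real secretion can thus go undetected, while a modest increase across the steep region looks enormous.

Prepare vehicle and DHT standards at 0.1, 1, 2, 3, 5, 10, 30 and 100 nM in matching medium. Fit F = 1 + (M − 1) × c^n / (EC50^n + c^n), where F is fold induction, M is its maximum and c is concentration. Allow the slope n to vary. For samples on the rising portion, calculate DHT equivalents as c = EC50 × [(F − 1)/(M − F)]^(1/n), then multiply by the dilution factor.

Reassay samples near baseline with a separately calibrated tandem-element reporter, which can respond well at 1 nM. Evidence for the steep PSA response is not uniform across laboratories, so establish the shape locally and recheck it whenever cells, serum or receptor levels change.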